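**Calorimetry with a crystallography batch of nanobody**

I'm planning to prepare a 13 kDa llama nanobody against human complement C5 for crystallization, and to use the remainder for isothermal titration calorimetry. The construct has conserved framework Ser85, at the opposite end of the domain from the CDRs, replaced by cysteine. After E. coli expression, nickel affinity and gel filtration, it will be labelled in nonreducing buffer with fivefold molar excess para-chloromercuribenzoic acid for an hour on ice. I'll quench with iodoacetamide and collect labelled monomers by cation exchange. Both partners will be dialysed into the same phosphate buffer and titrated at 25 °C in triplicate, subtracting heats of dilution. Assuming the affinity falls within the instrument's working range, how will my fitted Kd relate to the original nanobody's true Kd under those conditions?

The protein in your calorimeter will carry both a Ser85Cys substitution and a mercuribenzoate group, so strictly you will measure the affinity of a derivative. For its Kd to differ appreciably, the modification would have to contact C5, alter the binding loops or leave a substantial fraction of the nanobody inactive.

None of those is likely here. Position 85 is on the framework surface at the opposite end from the CDRs, roughly 25–35 Å away, while the label extends less than about 10 Å. Nanobodies sometimes use framework residues in binding, but those usually lie on the face beside the CDRs. Serine to cysteine is a conservative substitution, and one extra carboxylate that far away should have little electrostatic effect at ordinary buffer ionic strength.

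The preparation also deals with the chemical risks. Under nonreducing conditions the buried structural disulfide stays intact, and the mercurial reacts with the free thiol. Iodoacetamide caps remaining thiols, cation exchange selects labelled monomer, and that step plus dialysis removes free reagents that might otherwise modify C5. The mercury–sulfur bond is stable in phosphate buffer without added thiols or reducing agents. Matched dialysis and subtraction of dilution heats take care of the main background signals.

Your fitted Kd should therefore match the original nanobody's Kd at 25 °C in that buffer, probably within ordinary experimental error. Use the remaining batch, measure both protein concentrations after dialysis, and fit a single-site model, expecting a stoichiometry near one. Report the mean and spread of the three titrations, and identify the labelled Ser85Cys construct in your methods.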